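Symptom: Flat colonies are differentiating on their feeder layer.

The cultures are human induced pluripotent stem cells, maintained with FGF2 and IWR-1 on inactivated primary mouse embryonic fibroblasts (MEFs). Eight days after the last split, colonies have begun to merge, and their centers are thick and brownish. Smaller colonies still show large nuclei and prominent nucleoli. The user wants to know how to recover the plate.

Treat this as ordinary overgrowth. MEFs themselves become the leading suspect when chicken blastoderm cells differentiate in FGF2 with WNT inhibitors, and the remedy there is the STO fibroblast line. These cells are human, and MEFs routinely support them, so keep the feeder type and FGF2 dose.

Scrape away the differentiated patches, pick healthy colonies and replate them on fresh inactivated MEFs. Feed daily and split before colonies touch. If differentiation persists in uncrowded wells, check the age of the medium and the quality of the feeder lot.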